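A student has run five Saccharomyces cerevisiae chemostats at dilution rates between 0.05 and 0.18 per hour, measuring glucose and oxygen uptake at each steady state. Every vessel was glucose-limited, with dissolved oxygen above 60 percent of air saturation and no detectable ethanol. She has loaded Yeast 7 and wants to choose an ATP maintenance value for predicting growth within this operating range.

Chemostat data arise from a balance between supply and washout. At steady state, growth μ equals the dilution rate D, and specific glucose uptake is q = D(Sfeed − Sout)/X, where S is glucose concentration and X is biomass concentration. The cells build biomass from part of that glucose and break down the rest for ATP.

Let a be the ATP gained per glucose respired, c the glucose incorporated per unit of biomass, g the ATP spent per unit of biomass, and m the maintenance demand. The energy balance is approximately

a(q − cμ) = gμ + m,

which rearranges to

μ = (aq − m)/(g + ac).

Growth is therefore linear in uptake, and maintenance shifts the line without changing its slope.

Fitting m would be premature if the cultures extended into oxygen limitation. At high glucose-to-oxygen uptake ratios, Yeast 7 gains spurious growth from a loop through the aspartate transporter r_1117, which must be blocked first. These vessels, however, all had ample oxygen and made no ethanol. Glucose alone limits them, and the loop barely affects predictions in that regime. The ordinary calibration is appropriate.

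First, fix glucose exchange r_1714 and oxygen exchange r_1992 at the negatives of each vessel's measured uptakes, allowing for measurement uncertainty.

Second, maximize growth in every vessel over a grid of nonnegative maintenance values.

Third, among values feasible for all vessels, choose the one minimizing Σ(μpredicted − D)². The equation above shows why this can remove a shared offset.

Fourth, plot predicted growth against D and inspect the slope and residuals. Correlation alone would miss an error of scale, and changing m should not be expected to correct a wrong slope.

Finally, report the fitted value as applying to respiratory, glucose-limited growth between 0.05 and 0.18 per hour.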